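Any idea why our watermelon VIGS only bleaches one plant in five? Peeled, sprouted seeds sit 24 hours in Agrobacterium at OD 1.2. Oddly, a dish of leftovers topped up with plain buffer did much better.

My best bet is that OD 1.2 is too dense for a 24-hour soak, and topping up diluted it into a better range. In long soaks of cucurbit sprouts, silencing tends to peak at a modest density and then fall steeply, possibly because a heavy suspension uses up oxygen, stresses the roots or triggers defences. One dish is only a clue, though, so I'd consider these causes in order:

1. There are too many bacteria. Drop to an OD600 of 0.4, which is one part of your suspension to two parts buffer. That works in watermelon, though your variety's optimum may differ. Brown or soft radicle tips, stunting and losses after potting would support this cause, but healthy sprouts don't rule it out.
2. The sprouts are short of air or drying out. The leftover dish may have been less crowded, or the extra liquid may have kept the radicles wet. Use a single layer of about 20 seeds per 9 cm dish, half covered, with the lid unsealed.
3. The leftovers were at a different stage or soaked for a different time. If they were the slow germinators, younger radicles may be the real advantage. Select radicles of about 3 to 10 mm and peel gently.

To tell these apart, split one culture into ODs of 1.2, 0.6, 0.4 and 0.2, all in 10 mM MES (pH 5.6), 10 mM MgCl2 and 200 µM fresh acetosyringone. Keep volume, seed number and radicle length equal, with two dishes per treatment, and add a pair at 1.2 with half as many seeds. If you remember roughly how much buffer went into the leftovers, include that dilution too. Measure the stock OD on a diluted sample, since readings above about 1 tend to underestimate density.

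Soak in the dark at 22 to 25 °C, rinse, pot and grow at 22 to 24 °C. At three to four weeks, score survival and bleached plants per seed treated, so that a harsh treatment doesn't look good just because its failures died.

If dilution doesn't help, try a 12-hour soak, or five minutes of gentle vacuum followed by a short soak. Infiltrate a few cotyledons with the same culture as well. If those also bleach poorly, restreak from the glycerol stock and check the insert.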